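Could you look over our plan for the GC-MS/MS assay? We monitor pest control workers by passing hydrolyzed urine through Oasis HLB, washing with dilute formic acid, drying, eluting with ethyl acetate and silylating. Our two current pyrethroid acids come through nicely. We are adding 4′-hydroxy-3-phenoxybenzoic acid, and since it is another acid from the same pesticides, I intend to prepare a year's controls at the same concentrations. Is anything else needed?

Hold off on those controls until you have tried a second sorbent. Your new compound is also a phenol, and its recovery from HLB with ethyl acetate may be only around 10%, even when other pyrethroid acids behave. Tight hydrogen bonding is a possible, unproven explanation. The loss happens in the cartridge, so using GC gives no protection. Support for that figure is slim, and you can check it in one batch.

Run HLB beside Bond Elut Plexa with every target. For each, take urine blanks, three portions spiked before loading and three spiked after elution but before silylation. Percent recovery is 100 times the ratio of the early spike's area to the late spike's. Use labeled compounds if your pool has background.

If recovery is low, assay the flow-through, the wash and a follow-up methanol elution, drying each thoroughly before derivatization. Material in the methanol was held too tightly, while material in the others was poorly retained. Change sorbent or eluent accordingly, remembering that Plexa can lose polar neutrals. Then measure matrix effects and low-level precision, and choose your control concentrations.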